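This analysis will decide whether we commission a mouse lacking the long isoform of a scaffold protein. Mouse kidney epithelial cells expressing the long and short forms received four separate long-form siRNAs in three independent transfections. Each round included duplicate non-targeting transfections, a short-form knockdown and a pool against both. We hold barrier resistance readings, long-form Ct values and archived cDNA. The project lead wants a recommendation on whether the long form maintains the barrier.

Before analyzing resistance, we will assay every cDNA for the short form and a shared region. Relating resistance to long-form loss alone would treat the short form as constant. However, untargeted isoforms often move reproducibly in a direction that varies by siRNA, generally less than the target. A mouse might not reproduce a phenotype caused by that movement.

We will tabulate long-form level T, short-form level S and T/S for each siRNA, using 2^(−ΔΔCt). Prior evidence is limited, so no value of S will be assumed. Shifts count as real when they recur and exceed variation between controls. We will check the shared region against fT + (1 − f)S, with f the long form's baseline share.

An siRNA remains eligible if T is clearly below both 1 and S. Comparable reductions will be classed as whole-gene knockdown.

We will then plot resistance against all three quantities. The mouse is best supported if barrier loss persists whichever way S moves and differs from short-form knockdown. Otherwise, we will report that sibling or off-target effects remain unresolved. A negative pool result will not exclude an isoform-specific role.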